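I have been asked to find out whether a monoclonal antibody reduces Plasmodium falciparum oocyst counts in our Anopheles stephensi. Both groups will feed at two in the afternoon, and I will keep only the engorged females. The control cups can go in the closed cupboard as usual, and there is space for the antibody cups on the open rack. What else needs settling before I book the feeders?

I should give both groups identical lighting: dark for three hours beforehand, foil during feeding, an opaque box for about 18 hours, then the normal cycle. In Anopheles coluzzii, darkness around the meal raises oocyst prevalence and intensity even with the same feeding hour and similar meal sizes. Picking engorged females therefore won't protect me, and my cupboard controls could make a useless antibody look effective. That evidence comes from one laboratory and doesn't cover stephensi, so I'll check by splitting untreated mosquitoes between dark and lit cups over several feeds.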